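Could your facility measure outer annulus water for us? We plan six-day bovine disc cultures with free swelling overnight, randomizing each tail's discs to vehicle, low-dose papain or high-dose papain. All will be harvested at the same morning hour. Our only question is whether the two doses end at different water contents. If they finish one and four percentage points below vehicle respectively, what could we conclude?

The usual worry is that hydration varies over the daily cycle, but your common harvest time covers that.

Both figures are expressed against a cultured control, and a rising control makes everything else look lower. Vehicle outer annulus can indeed swell, so that papain tissue near its native level appears dehydrated. Reports are mixed, and anyone claiming water loss should check against day 0 discs from the same animals.

For that to mislead you, though, the control value has to enter your answer. Subtract one dose's result from the other's and it cancels, however swollen the controls are. Send the samples as planned. We'll estimate high dose minus low dose, allowing for animal. If the confidence interval excludes zero, you can conclude that the high dose leaves the outer annulus about three points lower in water than the low dose under your culture conditions.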